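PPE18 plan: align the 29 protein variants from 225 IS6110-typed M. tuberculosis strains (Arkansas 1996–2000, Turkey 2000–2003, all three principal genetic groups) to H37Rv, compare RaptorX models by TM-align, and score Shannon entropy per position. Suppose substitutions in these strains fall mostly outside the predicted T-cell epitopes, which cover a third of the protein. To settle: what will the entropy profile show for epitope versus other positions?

I start with what entropy measures. An invariant alignment column scores zero, and a column with substitutions scores higher as the alternatives become more common. With closely related M. tuberculosis sequences, I expect a flat baseline with scattered or clustered peaks wherever the substitutions sit. The RaptorX models and TM-align comparisons do not enter that calculation.

Could two older, regional collections give me the wrong pattern? They will certainly miss some rare variants and may underrepresent some lineages. To reverse the pattern worldwide, the unsampled strains would need substantial variation concentrated in the epitopes. With 225 strains from two distant settings and all three principal genetic groups, in a slowly evolving organism, I have no particular reason to expect that. More importantly, I am predicting the profile of these strains, and unsampled ones cannot alter it.

I also need to allow for length. The other positions make up two thirds of the protein, so they would collect about two thirds of the substitutions by chance. At comparable variant frequencies, that split would give equal mean entropy, whereas 80% outside would give roughly twice the entropy per position, and 90% roughly four and a half times. A few common epitope substitutions could narrow the gap, but nothing here suggests that they are unusually common. Counting each of the 29 variants once also gives rare alleles more weight than counting all 225 strains, which changes peak heights without changing which positions vary.

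I expect the predicted epitopes to lie mostly at or near zero, with most peaks elsewhere and a lower mean entropy at epitope positions, provided the outside share exceeds the two thirds expected from length alone. I would report the mean per position for each class and describe the result as relative conservation of predicted epitopes in this collection.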